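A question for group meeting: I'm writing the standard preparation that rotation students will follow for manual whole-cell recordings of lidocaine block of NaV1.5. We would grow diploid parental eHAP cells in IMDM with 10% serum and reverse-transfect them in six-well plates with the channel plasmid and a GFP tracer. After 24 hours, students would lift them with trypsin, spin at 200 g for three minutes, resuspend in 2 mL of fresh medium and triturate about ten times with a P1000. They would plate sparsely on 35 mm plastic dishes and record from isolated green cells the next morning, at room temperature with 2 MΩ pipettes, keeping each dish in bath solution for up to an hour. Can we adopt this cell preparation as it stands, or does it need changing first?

The step I would worry about first is trypsin, since proteolysis can alter surface channels and their partners. But these cells get a night in serum to recover, and recording falls about two days after transfection, a normal window for NaV1.5. A three minute spin at 200 g and ten strokes of a P1000 are gentle, and any badly damaged cells will mostly fail to reattach. Sparse replating also gives me the isolated cells I need for good space clamp.

Is the host wrong? Haploid eHAP cells are small and tend to drift toward diploidy, but these are already diploid. The parental line may supply endogenous beta subunits, which would matter if I were trying to define the effect of those subunits. For lidocaine block in a consistent background, it is no objection. Endogenous currents should be small beside overexpressed NaV1.5, and a green cell without sodium current reveals itself at the first pulse.

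Plastic is fine for adherent cells, and it is unlikely to deplete a fairly soluble drug used at tens to hundreds of micromolar. An hour in bath solution at room temperature is ordinary. Large currents could cause voltage errors, but 2 MΩ pipettes are a good choice, and the rest is routine series resistance compensation and cell selection.

What could give a term's worth of tidy but misleading curves, then? I would be taking for granted that the difference between baseline and drug is all due to lidocaine. NaV1.5 availability commonly drifts negative after break-in, and lidocaine shifts it the same way, so drift could inflate the apparent block. A few cells given vehicle on the same schedule would expose that. However, the drift comes with whole-cell recording in general, and nothing here suggests that growing or lifting the cells differently would reduce it. It gives me no reason to alter the preparation.

I am fairly confident that we can adopt the cell preparation as it stands. In the accompanying recording protocol, I would have students include those time-matched vehicle cells.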